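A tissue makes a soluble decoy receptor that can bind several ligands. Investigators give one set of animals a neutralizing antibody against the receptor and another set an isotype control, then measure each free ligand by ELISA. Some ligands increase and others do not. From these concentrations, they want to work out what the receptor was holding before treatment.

Test whether the antibody removes each ligand from preformed complexes before interpreting any unchanged level. The reason follows from a mass balance.

A ligand starts with a free pool F and a bound pool B. If the antibody displaces a fraction d, the free pool becomes F + dB, ignoring turnover. The observed change is therefore ΔF ≈ dB, and for two ligands:

ΔF₁ / ΔF₂ ≈ (d₁ / d₂) × (B₁ / B₂).

Ranking pools by their rises assumes that d₁ equals d₂. Neither a neutralizing label nor overlapping sites ensures this, and when d approaches zero, even a large pool becomes invisible. So d needs its own measurement.

1. Coat wells with recombinant receptor and block them.
2. Load each ligand separately, starting at 2 ng/ml for two hours at room temperature. Giving antibody first would measure prevention of binding.
3. Keeping ligand constant, incubate for about six hours with no IgG, isotype IgG, or neutralizing antibody titrated around the expected tissue exposure.
4. Wash, and detect retained ligand with biotinylated anti-ligand antibody and streptavidin-HRP. Require a clear, unsaturated signal.
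5. Subtract background. The antibody wells retain 1 − d of the control amount, so d ≈ 1 − (antibody signal / isotype signal).
6. Separately verify that each ELISA measures F. Antibody spiked into the standards should leave the curve unchanged. Excess receptor should lower the free fraction to about Kd / (Kd + R), where R is the molar concentration of receptor sites.

Displacement with a tissue rise supports sequestration. Displacement without a rise suggests a small pool or rapid clearance. Without displacement, a flat level is inconclusive, so use a validated displacer, measure complexes, or deplete the receptor.

Do not divide by d to claim a pool size, since the plate may not reflect tissue. Evidence for selective release is limited to one antibody on immobilized receptor, so check your own combination.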